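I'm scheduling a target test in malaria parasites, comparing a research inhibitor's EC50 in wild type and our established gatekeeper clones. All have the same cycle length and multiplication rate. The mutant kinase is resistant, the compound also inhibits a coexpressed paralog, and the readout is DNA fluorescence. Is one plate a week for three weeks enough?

Unequal growth rates can distort EC50s, but yours match. My concern is that you record only an end product, which a second contributor can sustain when the first falters. Neurophysiologists overestimate surviving dopamine release this way, because norepinephrine axons activate the same receptors.

Your clones could have half the normal kinase activity and be leaning on the paralog, as apparently happens with one parasite kinase. Your compound would then remove their support, erasing or reversing resistance and wrongly suggesting off-target action.

Book an assay of substrate phosphorylation per unit enzyme first. Then allow weekly plate space for a selective paralog inhibitor, an unrelated drug, and a paralog-sparing target inhibitor that the mutant enzyme resists. Of these, only the first should show hypersensitivity under compensation. Schedule enough independent runs to resolve 1.5-fold differences.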